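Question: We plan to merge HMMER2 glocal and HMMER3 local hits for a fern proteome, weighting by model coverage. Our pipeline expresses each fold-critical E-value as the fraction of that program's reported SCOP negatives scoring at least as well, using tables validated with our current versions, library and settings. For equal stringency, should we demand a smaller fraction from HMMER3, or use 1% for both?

Best answer: Short fragments are the usual concern, but your coverage weighting already discounts them.

A common threshold for two searches can also mislead when one preselects more convincing errors. That is probably part of why HMMER3 needs fold-critical E-value cutoffs about 100 to 1,000 times stricter than HMMER2.

The mismatch arises when the shared number ignores how each program's errors score. Your fractions are measured from those very errors, under the settings you will use. A limit of 1% therefore already selects the appropriate E-value for each program, and lowering it for HMMER3 would correct the same difference twice. Use 1% for both and merge as planned.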